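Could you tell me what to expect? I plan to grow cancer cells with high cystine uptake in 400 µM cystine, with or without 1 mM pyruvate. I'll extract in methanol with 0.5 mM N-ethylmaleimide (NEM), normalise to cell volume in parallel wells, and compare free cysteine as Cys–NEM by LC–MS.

Unequal growth is the obvious worry, but your volume normalisation covers it. Notice instead that you measure something by consuming it. Whatever else gets consumed joins the total and inflates the estimate. A polyamine coating on nanotubes is overestimated when weighed by burning it off, probably because the coated tubes burn too.

Your extra material is cysteine held reversibly by pyruvate, which lets go as NEM removes the free form. Expect little or no fall, even if free cysteine drops, which would make pyruvate look ineffective.

Even 0.5 mM NEM reports free and bound cysteine together. Extract additional wells in plain 80% methanol and compare 1DC and 3GC, the irreversible conjugates that cysteine forms with triose phosphates in living cells. Use labelled standards, report fold changes, and check that the triose phosphates haven't shifted. Sequestration should lower both conjugates while raising the pyruvate adduct, 2MTDC.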